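Dear student,

A reagent that interferes with a probe will seem to change whatever the probe reports. Worms given the sulfide donor GYY4137 on the same plate as the superoxide dye MitoSOX hardly glow. Their superoxide seems to have vanished, but the donor has probably quenched the dye, through chemistry that remains unknown.

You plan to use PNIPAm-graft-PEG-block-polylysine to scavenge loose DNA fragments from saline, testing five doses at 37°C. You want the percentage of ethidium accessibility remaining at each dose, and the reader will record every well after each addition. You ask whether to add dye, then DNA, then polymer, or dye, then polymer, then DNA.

Your scavenger meets its probe just as the donor does, and any direct dimming would be credited to DNA capture. These copolymers can indeed cut ethidium fluorescence by roughly 25% on their own. A well that falls to the dye-only level could thus hold DNA that you'd wrongly declare covered.

Take the second order, because it gives you a polymer-plus-dye reading at every dose. You need your own values, since that 25% is only preliminary. Carry a duplicate of each well through with saline in place of DNA, so that final concentration and time at 37°C match. Subtract this blank from its sample, then divide by the difference between polymer-free DNA and dye alone before quoting a percentage.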